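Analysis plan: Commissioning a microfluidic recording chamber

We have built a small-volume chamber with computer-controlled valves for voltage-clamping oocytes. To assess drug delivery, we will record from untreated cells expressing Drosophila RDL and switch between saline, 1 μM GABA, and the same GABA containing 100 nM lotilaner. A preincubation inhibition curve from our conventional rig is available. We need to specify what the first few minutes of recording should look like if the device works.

Acceptance will be judged pulse by pulse, and an enlarged first response will not count as a delivery fault. Lotilaner is an allosteric antagonist that can potentiate on first contact. We expect a first peak near 130% of control, sagging to slightly above control at 30 seconds, followed by fairly steady peaks near 70%. Requiring a smooth decline would wrongly blame the valves for that rise. The preincubation curve would also miss it and would demand too much early block.

1. We will measure the GABA concentration-response curve in the chamber and confirm that 1 μM is around EC10 or below. This limits desensitization and leaves room for an increase.
2. Every run will start with clean channels and an oocyte that has never contacted the drug. Carryover could preincubate the cell and remove the overshoot.
3. Five 30-second GABA pulses, one per minute, will establish a stable baseline. Five more will deliver GABA and lotilaner simultaneously on the same schedule.
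4. For each pulse, peak and end currents will be calculated as 100 × test current / corresponding current in the last control pulse. We will combine cells only at the same pulse number, because averaging successive pulses can cancel enhancement against inhibition.
5. Other cells will receive fipronil through the same inlet. It should inhibit during its first pulse, showing that drug arrives promptly.
6. Another group will receive lotilaner's inactive enantiomer, with chiral purity verified. Responses should stay within about 10% of control. A rise in this group would prompt checks of flow and GABA concentration.
7. Potency will be measured in separate oocytes, using about 75 seconds of preincubation per concentration and GABA near EC50. Only these data will be compared with the existing curve.

The expected sizes rest on limited evidence and vary considerably between cells, so they are guides only. If the chamber gives a different pattern, we will run the same pulse schedule on the conventional rig before altering the device.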